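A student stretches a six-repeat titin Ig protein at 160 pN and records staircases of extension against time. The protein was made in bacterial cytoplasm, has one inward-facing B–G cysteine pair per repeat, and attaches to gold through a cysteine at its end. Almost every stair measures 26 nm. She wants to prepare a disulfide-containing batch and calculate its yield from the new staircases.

Each stair arises when one domain releases its folded chain. A disulfide enclosing n residues withholds about 0.4n nm of contour length, so the step becomes z(L − 0.4n), where L is the reduced contour gain and z is the fractional extension at that force. Here that is about 6 nm. Provided pulling opens both forms, yield equals N(6 nm)/[N(6 nm) + N(26 nm)].

Raising that ratio requires a reaction inside the fold. Peroxide probably has little access there, so alone it can leave mostly 26 nm stairs after days. She should therefore add a catalyst, incubating overnight with 1 mM CuCl₂ and 0.3% peroxide, free of chelators and reductants, at 4 °C or, if needed, room temperature.

Poor access also protects the finished bond. It follows that 20 mM TCEP for 30–60 minutes on ice selectively restores the exposed anchor, after which size exclusion removes the reagents.

The amounts are empirical and come from few constructs, so she should verify yield, intact mass and aggregation against untreated protein.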